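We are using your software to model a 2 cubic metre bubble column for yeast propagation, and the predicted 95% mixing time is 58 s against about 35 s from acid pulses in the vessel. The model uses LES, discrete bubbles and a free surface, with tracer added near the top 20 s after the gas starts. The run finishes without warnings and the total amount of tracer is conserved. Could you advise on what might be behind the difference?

The likeliest cause is that the tracer goes in before the circulation has developed. At 20 s the bubbles have crossed the column only a few times, whereas the real vessel has probably been aerated for minutes. Run until gas holdup and liquid kinetic energy fluctuate around steady means, often 60 to 120 s, and save a restart there. Then release four or five separate tracers 10 to 20 s apart. The plume wanders, so individual mixing times can differ considerably.

Next, check that both times mean the same thing. A criterion covering the whole volume usually takes longer to meet than one at a single probe. Sample at the real probe position, match the dosing location and duration, and take the time after which the signal stays within 5% of the total step. Convert measured pH to acid added using a titration curve, because pH is nonlinear and can appear to settle early. If the acid is poured or jetted in, include its momentum and density. You may be able to check the probe comparison from your existing output, so do that first.

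If bubbles are grouped into parcels, check the third-law coupling exponent before rerunning. M-Star has used 0.5 by default, so 50 bubbles push like seven, which can roughly halve circulation while holdup still looks plausible. Track bubbles individually if affordable, or use small parcels with the exponent at 1 and check that the surface stays stable. Then compare with your pulses again, since a lower exponent may partly mimic real swarm effects.

If a gap remains, compare predicted holdup with the level rise in the vessel. A mismatch points to bubble size, drag or gas input. Confirm that two-way coupling is on, the sparger layout matches, and standard gas flow has been converted to actual conditions. Then vary bubble diameter by about 30%, ideally around a value measured in the liquid used for the acid tests.

Finally, a coarse grid can damp the plume motion that drives mixing. Try one run with cells about 1.5 times finer, checking that the bubble coupling remains valid at that cell size.

Tracer conservation and a clean run are reassuring, but neither validates the flow. If the averaged result is still more than about 20% from your replicate pulses, send support the input file, raw pH traces, probe positions and measured holdup.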